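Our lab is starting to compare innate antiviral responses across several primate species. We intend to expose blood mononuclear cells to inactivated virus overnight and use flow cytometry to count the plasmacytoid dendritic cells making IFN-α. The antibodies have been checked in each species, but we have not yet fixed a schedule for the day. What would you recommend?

Build the day around adding brefeldin A about 2 hours after stimulation. Waiting longer seems likely to strengthen the signal, but whatever is secreted meanwhile cannot be stained. A species that finishes early, as sooty mangabeys do with inactivated SIV, may then appear not to respond.

Start isolation as soon as blood is drawn, keeping handling equal across species, because even a few hours may cost responsiveness. Give 4 million cells/mL a 30-minute preincubation in 1 ng/mL IL-3. Add virus at 3 µg/mL, with unstimulated, microvesicle and 10 µM CL097 control wells. Add 10 µg/mL brefeldin A at hour 2 and harvest at hour 18. Count IFN-α-positive events among live, lineage-negative, CD11c-negative cells expressing HLA-DR and CD123.

Support for these timings is limited, so test each new species or stimulus. Try 2-, 4- and 8-hour blocks on a single draw, and follow mRNA in unblocked wells at 2, 4, 8 and 18 hours. Adopt the block that captures the shortest response, and report duration separately from magnitude.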